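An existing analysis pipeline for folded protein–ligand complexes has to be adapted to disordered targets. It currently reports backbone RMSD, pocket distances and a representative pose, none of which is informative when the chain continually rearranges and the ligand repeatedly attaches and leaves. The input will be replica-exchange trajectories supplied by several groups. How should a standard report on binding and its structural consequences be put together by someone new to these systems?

Build the report around probabilities and distributions, each compared with a matched ligand-free simulation. Ask every group for that control, plus topologies, force field and water model, box size, replica ladder and exchange logs. Unbound frames can't replace it, because they can be biased towards extended shapes and falsely suggest compaction. Without the control, mark the ligand's structural effect as undetermined. Analyse the unscaled or target-temperature replica, with molecules made whole.

Open with sampling quality: exchange acceptance, round trips, discarded equilibration and agreement between repeats. Use demultiplexed trajectories to check that individual replicas bind, unbind and change shape, and put block-averaged errors on everything.

For binding, replace pocket distances with the bound fraction and per-residue contact probabilities, split into aromatic, hydrophobic, hydrogen-bond and charged interactions. A heavy-atom cutoff of 4.5 Å is a reasonable default, with a sensitivity check at 6 Å. Bound fraction depends on box volume, so give the concentration and an apparent Kd. Leave out residence times, because exchanges disrupt the kinetics.

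For structural consequences, replace RMSD with Rg distributions, per-residue helicity and intrachain contact difference maps. Show ligand-free, all ligand-present, bound and unbound frames separately, flagging any mismatch between unbound and ligand-free. For transiently helical targets, add a joint map of Rg and helicity, since compact helical states can gain population at unchanged mean Rg. In place of one pose, show several contact-based clusters with their populations.

MDAnalysis or MDTraj covers nearly all of this. Before rolling it out, run two independent ligand-free datasets through as though one contained ligand, which shows how large a difference noise alone produces.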